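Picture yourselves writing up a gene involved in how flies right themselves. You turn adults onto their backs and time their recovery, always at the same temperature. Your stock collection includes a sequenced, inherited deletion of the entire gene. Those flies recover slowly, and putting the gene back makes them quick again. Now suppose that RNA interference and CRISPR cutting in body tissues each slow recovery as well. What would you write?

You would have reason to hesitate if those last two results stood alone. Strong RNA interference and body-tissue CRISPR against the fly gene pkm both leave adults stuck in food, a defect missing from flies that inherit the disabled gene.

But look at your stock collection. You have a verified animal with no gene, it shows the same slowness, and restoring the gene cures it. That establishes the requirement, and your two treatments reasonably support it. So go ahead and write that flies need this gene to right themselves at normal speed.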